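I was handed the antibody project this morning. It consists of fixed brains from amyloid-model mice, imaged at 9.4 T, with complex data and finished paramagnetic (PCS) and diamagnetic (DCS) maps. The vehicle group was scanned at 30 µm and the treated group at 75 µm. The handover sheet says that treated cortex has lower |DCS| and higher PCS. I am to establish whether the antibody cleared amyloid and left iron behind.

My first thought was that bigger voxels would cancel opposing sources and reduce both components, leaving the PCS rise credible. That reasoning fails for DECOMPOSE-QSM in this tissue. Coarsening can lower |DCS| and raise PCS together, probably because small diamagnetic plaques are diluted and their fields poorly sampled. The scan settings could therefore explain both halves of the supposed drug effect.

I need vehicle data at 75 µm. I will truncate their k-space without changing the field of view, then repeat unwrapping, background removal, inversion of each echo and decomposition, holding kernel sizes constant in millimetres. Resampling the existing maps would skip the stages where bias enters.

With vessels and artifacts masked, I will compare the groups at 75 µm on net susceptibility, PCS, |DCS| and |DCS|/(|DCS| + PCS). The evidence for this bias is too narrow to supply a correction factor, so I will also plot the vehicle values at 30, 45, 60 and 75 µm. Any treatment difference that survives matching still needs amyloid and ferritin stains before I name its cause.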